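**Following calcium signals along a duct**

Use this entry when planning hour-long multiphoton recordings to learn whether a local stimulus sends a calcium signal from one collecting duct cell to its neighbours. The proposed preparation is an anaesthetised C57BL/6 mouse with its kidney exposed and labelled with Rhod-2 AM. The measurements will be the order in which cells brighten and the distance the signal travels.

A signal can be followed only through labelled cells, and collecting ducts take up almost no subcapsular Rhod-2 AM, even with sulfinpyrazone. Micropuncture is adequate for short recordings but loads unevenly, so this design needs extra checks.

1. **Infuse by micropuncture.** Give 10 µM dye at 5–10 nl/min for 15–20 minutes, into a superficial tubule or beside it, to get usable duct labelling.
2. **Inspect adjoining cells.** An unloaded neighbour could look like the point where a signal stops. Local ATP at the end helps reveal which cells can report a rise.
3. **Follow the label for the full hour.** Fading could be misread as a weakening response.
4. **Record vehicle controls and a baseline as long as each response window.** Some cells peak roughly threefold by themselves, so two neighbours brightening in succession need not mean transmission.
5. **Compare by mouse.** Count spread as evoked only where it exceeds that in baseline and vehicle recordings.

Proceed with Rhod-2 if labelling lasts and covers neighbouring cells. Otherwise, make a genetically encoded indicator the first thing you try.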